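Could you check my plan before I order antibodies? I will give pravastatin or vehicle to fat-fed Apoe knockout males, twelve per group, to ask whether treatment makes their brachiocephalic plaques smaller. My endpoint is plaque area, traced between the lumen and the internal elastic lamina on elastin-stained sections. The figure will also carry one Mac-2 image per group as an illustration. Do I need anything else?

Most people would simply compare the traced areas, and here that is right. Mac-2 causes trouble when it is used to compare macrophage content, because it misses many CD68-positive cells and misses fewer after pravastatin. That question would require a CD68 co-stain.

Your endpoint comes from elastin outlines, which do not depend on which cells Mac-2 labels. Average the areas within each mouse and compare the groups. Caption the pictures as Mac-2 staining, without claiming anything about macrophage numbers, and proceed with no extra antibody.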